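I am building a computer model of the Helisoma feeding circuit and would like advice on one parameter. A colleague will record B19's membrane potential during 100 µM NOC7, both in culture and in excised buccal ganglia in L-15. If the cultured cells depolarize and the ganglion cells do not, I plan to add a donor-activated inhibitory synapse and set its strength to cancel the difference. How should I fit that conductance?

Hold off on fitting it, because that subtraction would assign the whole difference to a synapse you have not observed. The ganglion's own nitric oxide synthase activity masks B19's response to this dose, and your model needs to reproduce that dependence.

Ask your colleague to treat ganglia with 1 mM L-NAME plus 100 µM 7-nitroindazole for 1 to 2 hours and then apply the same 100 µM NOC7. The depolarization will return at about 3 mV, similar to the early response in culture. Request equally long vehicle incubations too, and resting potentials from both groups before the donor goes in.

Those baselines matter because the route of the masking remains open. Ambient nitric oxide may saturate the response, or it may keep an inhibitory pathway active. Use saturation as your provisional model only if the treated cells alone respond and they rest roughly 3 mV more negative than controls. Otherwise, carry both versions forward.

Add a term for endogenous production, and fit the model to the treated and vehicle recordings together.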